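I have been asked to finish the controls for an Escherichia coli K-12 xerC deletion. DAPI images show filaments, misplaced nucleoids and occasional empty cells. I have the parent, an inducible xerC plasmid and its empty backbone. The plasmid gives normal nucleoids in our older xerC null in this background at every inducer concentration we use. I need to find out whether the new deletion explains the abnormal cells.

This plasmid already rescues an equivalent null across our induction range, which tells me that an added copy works and its exact dose hardly matters here.

I would be more cautious with parB in Pseudomonas aeruginosa. There, too much or too little Par protein disturbs segregation, and even an integrant with apparently normal ParA and ParB can remain defective. For that job I would plan on restoring the native locus from the start. My images look similar, but XerC is a recombinase that resolves chromosome dimers, and this construct has none of that sensitivity.

I'll go ahead with standard complementation. I'll transform the new mutant and its parent with either the xerC plasmid or the empty backbone, grow all four in the same medium with modest induction, and fix them in exponential phase. Then I'll score filaments, nucleoid position and empty cells on coded slides.

If the gene corrects the phenotype and the backbone does not, I'll attribute the defect to loss of XerC. I see no reason to schedule a chromosomal repair.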